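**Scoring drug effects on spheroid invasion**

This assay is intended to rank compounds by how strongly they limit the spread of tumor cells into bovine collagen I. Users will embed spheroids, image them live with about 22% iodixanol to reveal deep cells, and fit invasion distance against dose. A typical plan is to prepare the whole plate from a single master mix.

1. Leave iodixanol out of the master mix. Even 3% blocks the normal half-hour set of cell-free bovine collagen at 37°C, so assume spheroid mixtures are affected. Cells spreading on the well bottom would invalidate the ranking.
2. Neutralize on ice at 1x salt, add spheroids and cast 1 mm layers, with extra wells. Warm at 37°C for 30–60 minutes, until set, so that fibrils form first.
3. Try soaking the extra wells in isotonic iodixanol medium, tuned to an index of 1.37–1.375 to match cells. Replace it two or three times to offset dilution, allowing approximately an hour.
4. Tilt these beside untreated wells across the full imaging window, since soaking might weaken the network. Check viability and spreading too, because unhealthy cells would mimic drug activity.
5. Reserve photocrosslinked collagen and gelatin resin for work needing iodixanol during setting. It cures successfully but is not native fibrillar collagen.
6. Once the extras match untreated wells, soak the assay plate, image in iodixanol medium, and fit the dose curves.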